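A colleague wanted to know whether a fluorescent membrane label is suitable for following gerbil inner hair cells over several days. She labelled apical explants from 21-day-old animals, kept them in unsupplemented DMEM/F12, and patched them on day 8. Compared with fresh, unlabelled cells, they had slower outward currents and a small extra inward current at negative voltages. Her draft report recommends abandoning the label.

The label cannot be blamed yet, because culture alone produces this pattern. Such cells stay recordable for at least eight days, but in ordinary medium BK current disappears around day 5 and immature I_K1 reaches approximately 100 pA by day 8. She should repeat with labelled and unlabelled explants cultured equally long at about 40 µM free calcium, using roughly 2.2 mM HEDTA and confirming the level. Lower calcium opens more transducer channels at rest, helping maintain BK. Because these expectations rest on small samples, she should keep fresh tissue as a reference.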